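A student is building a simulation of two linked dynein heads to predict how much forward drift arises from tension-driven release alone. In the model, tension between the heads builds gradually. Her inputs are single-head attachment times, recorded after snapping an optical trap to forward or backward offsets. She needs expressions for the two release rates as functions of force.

Remeasure both rates by ramping from zero force at 5–6 pN/s. Snapping may alter the bond and introduce asymmetry, which the simulation would turn into spurious drift.

The surviving fraction obeys dS/dt = −kS. Dividing by the measured loading rate r = dF/dt gives dS/dF = −kS/r. The rupture-force density is p = −dS/dF, so k(F) = r(F)p(F)/S(F).

If force alone sets k, this must match the inverse mean plateau lifetime in each direction. How often that fails is unknown, so overlay them, and use the ramp rates if they differ.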